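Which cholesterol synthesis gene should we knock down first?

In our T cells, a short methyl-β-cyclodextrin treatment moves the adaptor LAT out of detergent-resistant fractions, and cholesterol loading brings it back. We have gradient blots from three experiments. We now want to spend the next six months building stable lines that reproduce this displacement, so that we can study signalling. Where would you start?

Your choice of pathway rests on a rescue with no lipid measurements. Mild cyclodextrin can strip phosphatidylcholine and sphingolipids while bulk cholesterol looks unchanged, and extra cholesterol may restore flotation by compensating. Reports are mixed, so test your T cells before committing six months.

Quantify all three per milligram of membrane protein in vehicle, treated and reloaded samples. If cholesterol alone drops and returns to baseline along with LAT, targeting its synthesis is well founded. Otherwise, try a transient knockdown first, confirm that cholesterol falls, and see whether LAT moves.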